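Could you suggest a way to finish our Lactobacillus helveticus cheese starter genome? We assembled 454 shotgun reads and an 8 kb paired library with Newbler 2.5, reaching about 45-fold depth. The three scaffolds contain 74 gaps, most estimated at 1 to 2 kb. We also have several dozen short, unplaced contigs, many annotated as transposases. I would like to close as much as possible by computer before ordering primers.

The usual approach is to paste contigs together or merge only those whose ends agree completely, and both fail here. Newbler contigs can overlap by hundreds of bases, which pasting duplicates. Moreover, a transposase contig pools reads from several loci, and its tip often continues into the flank of just one. Everywhere else that tip mismatches, so strict merging rejects true bridges.

1. Search the gap-facing 1,000 bases of each flank against all contigs with BLASTN, on both strands. Start with identity above 95% and an E-value below 1e-10, judging only the aligned segment. These are working values.

2. Accept correctly oriented hits extending into the gap, even when the repeat has an unaligned tip. Recognise repeats by dividing their depth by your single-copy depth of about 45, which approximates copy number. No tip-length limit is established, so inspect each alignment and see whether the tip matches another gap's flank.

3. Search onward from each added contig until the sides meet, reusing repeats as needed.

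4. Align the path, cut off the repeat's disagreeing tips, and keep the unique flank there. Only then build the consensus, counting overlaps once. Skipping the trim imports DNA from another locus.

5. Where the flanks join both with and without the element, test the insertion first. Target-site duplications can produce false direct joins that survive read mapping.

6. Compare the added length with the paired-library estimate. If it is one repeat short, join two copies with 50 Ns and seek correctly spaced spanning pairs, which show that a tandem exists somewhere. If it is too long, seek clipped reads supporting an empty site in a second strain.

7. Retain similar alternatives with partial depth as separate variants. Assigning them to strains takes more data.

8. Remap the pairs, revisit joins below about fivefold depth, and polish repeat interiors using 8 kb pairs anchored in unique sequence.

Save your primers for ribosomal operons, long arrays of short repeats and unsequenced regions.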